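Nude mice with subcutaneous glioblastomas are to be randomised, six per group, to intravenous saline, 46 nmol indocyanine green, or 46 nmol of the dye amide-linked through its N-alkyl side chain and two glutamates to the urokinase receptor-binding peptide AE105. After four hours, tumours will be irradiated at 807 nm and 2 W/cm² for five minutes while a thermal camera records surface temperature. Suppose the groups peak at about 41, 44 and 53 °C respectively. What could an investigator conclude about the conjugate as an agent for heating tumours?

Your saline group shows what the laser does to tissue alone, so the useful numbers are the increments above it: about 3 °C for free dye and 12 °C for the conjugate.

I first wondered whether the linkage could spoil the dye as a heater. An amide on the N-alkyl side chain leaves the light-absorbing polymethine system intact, so absorption should remain close to 807 nm, with most of that energy still released as heat. Any loss would also work against the conjugate, and it evidently wasn't large enough to prevent 53 °C.

The peptide and glutamates do more than bind the receptor, however. They change charge, solubility, albumin binding and clearance. Free indocyanine green is removed from blood by the liver within minutes, so little remains at four hours, and a longer-circulating conjugate could gain some of its advantage through passive retention. That could be a substantial share, but it affects the explanation for the heating without making the heating any less real.

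As for the handling and measurement, the saline vehicle is optically inert here, while anaesthesia and restraint can shift skin temperature, but should do so similarly across groups and by much less than the 9 °C gap. The thermal camera detects far longer wavelengths than the laser or the dye's fluorescence, so it is reading real heat, albeit only at the surface. Deeper tumour may be at a different temperature.

You can conclude that, at this dose and interval, the conjugate is an effective tumour-heating agent and clearly outperforms equimolar free dye, giving about four times the added temperature rise and reaching a surface temperature at which minutes of exposure kill tissue. Attributing that advantage specifically to receptor binding would take a non-binding peptide conjugate or receptor blockade, and showing tumour control would take follow-up.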